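A biochemist naturally assumes that if one protein pulls another out of a membrane extract, the experiment should work in reverse. Often it doesn't, possibly because tags are hidden or subunits come apart during capture. Insist on both directions, and you strike real members off the complex. A reasonable expectation becomes destructive once it is compulsory and some true cases cannot meet it.

Try this decision.

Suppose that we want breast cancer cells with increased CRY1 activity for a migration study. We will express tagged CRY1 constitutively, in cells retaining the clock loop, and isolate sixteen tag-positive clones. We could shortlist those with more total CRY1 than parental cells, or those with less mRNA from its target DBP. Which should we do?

Extra protein is our reverse pull-down, a test that a real positive can fail. The reason is different, of course. CRY1 probably undercuts itself by repressing its own gene and the PER proteins that keep it stable. Take the first route and we may throw away useful lines, or decide that we have none.

Take the second. On the limited evidence available, total CRY1 can drop below parental even as its mRNA rises over tenfold and repression strengthens. So never screen for increased protein, even beforehand. Test all sixteen, faint ones included, and keep several whose DBP reduction exceeds the variation among control replicates. Only then measure migration.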